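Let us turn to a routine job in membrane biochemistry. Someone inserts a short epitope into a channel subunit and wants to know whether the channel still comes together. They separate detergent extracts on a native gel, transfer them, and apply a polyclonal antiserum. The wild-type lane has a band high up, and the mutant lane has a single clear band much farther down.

All they can say is that the complex was not detected. Insertion and assembly can both change which epitopes are available, so even a polyclonal may reveal the small form and overlook the large one. Probe duplicate blots of one extract for protein and tag. A specific full-size band on either means some complex forms. Because both antibodies can fail, measure conductance or transport independently. Conclude that assembly or stability suffers only when both probes show nothing but smaller forms and the functional result agrees.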